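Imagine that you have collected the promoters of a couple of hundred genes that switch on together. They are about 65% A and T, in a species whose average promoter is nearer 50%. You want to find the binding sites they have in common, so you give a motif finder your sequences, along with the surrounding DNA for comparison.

You have just told the program that AT-rich words are unsurprising, and it may now overlook real ones, such as homeodomain sites. So search twice, once against that local background and once against all the species' promoters. Pool the candidates, because each search can miss something. Only then control for composition. Ask whether each motif outnumbers its matches in dinucleotide-preserving shuffles, gathers near the start site, and is more conserved than other promoter bases. Favor those passing all three tests. The evidence here is limited, so check that you recover known sites.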